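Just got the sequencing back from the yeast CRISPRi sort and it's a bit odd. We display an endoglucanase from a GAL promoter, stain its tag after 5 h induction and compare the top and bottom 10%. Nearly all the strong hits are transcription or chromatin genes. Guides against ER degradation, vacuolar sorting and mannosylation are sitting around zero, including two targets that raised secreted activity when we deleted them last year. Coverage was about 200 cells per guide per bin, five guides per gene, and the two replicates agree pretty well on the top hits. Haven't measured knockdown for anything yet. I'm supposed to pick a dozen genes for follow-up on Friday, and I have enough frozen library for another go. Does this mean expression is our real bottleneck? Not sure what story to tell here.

Not necessarily. My best bet is that your screen mostly measured how fast GAL switches on. At 5 h, surface signal is still accumulating, so transcription and chromatin guides can dominate. Degradation, sorting and mannosylation may only limit output once secretion is heavy, though that needs checking in your strain. Your coverage and replicate agreement argue against noise as the explanation.

The flat trafficking genes could also reflect weak knockdown, since partial repression often fails to mimic a deletion. Display may also miss effects on secreted activity, because the tag reports anchored protein, active or not.

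Before Friday, check whether the hits include known GAL regulators, such as GAL4, GAL80, SAGA or Mediator, in the expected directions. If you have strains ready, run qPCR on your two known targets and stain their deletions carrying the display construct, alongside the parent, at 5 and 24 h. Poor repression implicates the guides, a staining gain that only appears late implicates timing, and unchanged staining at both times points toward the readout.

I'd pick six strong hits from different complexes, your two known targets, and four secretory genes with the best guide agreement. Test two guides each against nontargeting controls at both times, measuring display, secreted activity per OD and a GAL-driven cytosolic GFP. Hits that shift GFP equally are probably acting on expression.

Save the library until those controls work, then rescreen with 16 to 24 h induction, or later if the deletions need longer to separate, ideally normalizing to that GFP. For now, the story is that early display is sensitive to transcriptional regulators, and the secretion bottleneck remains open.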